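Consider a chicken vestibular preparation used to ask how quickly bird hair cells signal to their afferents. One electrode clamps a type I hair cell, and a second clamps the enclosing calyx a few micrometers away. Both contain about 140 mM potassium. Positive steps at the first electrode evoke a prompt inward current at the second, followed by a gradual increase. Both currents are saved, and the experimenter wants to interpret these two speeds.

A sealed electrode passes I = C·dV/dt + Igated + V/Rleak. Losing the cell leaves I = V/R, so +100 mV of command change across 10 MΩ shifts current by 10 nA. Outward current expels K+, and the calyx responds without any synapse.

Because a resistor switches equally in both directions, expect symmetric calyx jumps. A slow time constant matching the calyx's own step response further suggests artifact.

The decisive test follows from the missing terms: accept transmission speeds only from sweeps whose unsubtracted presynaptic current retains both membrane capacity transients and voltage-gated activation.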